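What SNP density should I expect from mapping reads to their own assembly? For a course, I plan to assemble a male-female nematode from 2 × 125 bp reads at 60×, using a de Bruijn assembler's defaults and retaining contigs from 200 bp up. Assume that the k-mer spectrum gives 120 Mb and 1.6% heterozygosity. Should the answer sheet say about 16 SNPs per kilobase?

Best answer: Notice that your yardstick is built from the very data you will measure against it. Differences show up only when unlike observations are assigned to the same place. Give each variant a place of its own, and everything appears to agree.

Your assembler may do just that, probably by turning the two alleles into separate contigs. Reads then map to their own allele, coverage is divided, and the caller finds little to report. So something near 16 is reasonable for a well-merged assembly, but a badly fragmented one could give far fewer, and your students would decide that the worms are fairly inbred.

That shortfall is a useful diagnostic. When a heterozygous short-read assembly shatters, it can gain about half its length in redundant fragments and still omit real sequence. Yours might approach 180 Mb, although that proportion rests on limited evidence. A single small parameter change can be the trigger, so run several neighbouring settings before writing the sheet. For each, map back, remove duplicates, call variants, and divide the SNP count by assembly length. Tabulate that beside depth and total size. Treat long, shallow, SNP-poor assemblies as expanded, and base your answer on a contiguous one near 120 Mb, 60× and 1.6%.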